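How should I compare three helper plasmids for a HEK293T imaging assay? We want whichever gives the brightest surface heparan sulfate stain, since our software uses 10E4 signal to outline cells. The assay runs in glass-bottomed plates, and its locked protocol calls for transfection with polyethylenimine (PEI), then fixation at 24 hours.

Best answer: Your delivery step acts on the very thing you stain. In such designs, preventing a loss looks like producing a gain. PEI lowers surface heparan sulfate, so a protein that counters it could beat matched controls without changing resting levels at all.

That may well happen in your wells, but it misleads only if you draw conclusions about resting cells. Yours will always have received PEI, and the software can use preserved signal just as well as added signal. Either way, the same plasmid wins.

Run the three plasmids and empty vector at the protocol's DNA and PEI doses. Fix at 24 hours, image with identical settings, and choose the brightest across independent transfections.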